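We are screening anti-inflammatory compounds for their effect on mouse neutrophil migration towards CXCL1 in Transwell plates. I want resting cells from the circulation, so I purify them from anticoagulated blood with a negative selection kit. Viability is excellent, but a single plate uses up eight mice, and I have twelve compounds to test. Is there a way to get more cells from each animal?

The common first thought is to mobilize neutrophils with AMD3100, but that changes the population you sample and leaves a likely loss untouched. Mouse neutrophils frequently bear attached platelets, which lowers their recovery during negative selection. Remove the platelets in the living donor instead. With ethical approval, give roughly 2 µg/g of depleting anti-GPIbα intravenously the day before collection, then purify as before. Yield may rise two- to threefold, though support for that figure is limited. Pilot it beside an isotype control, and switch if you recover a larger fraction of cells that remain unactivated and migrate normally.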